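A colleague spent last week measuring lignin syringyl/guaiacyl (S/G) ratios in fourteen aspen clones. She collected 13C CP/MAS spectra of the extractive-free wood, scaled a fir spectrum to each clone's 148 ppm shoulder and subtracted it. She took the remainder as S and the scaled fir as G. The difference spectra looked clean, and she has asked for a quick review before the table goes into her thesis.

Replace the subtraction with a peak fit in which only the amplitudes vary between clones. Fir carries a shoulder at 153 ppm that aspen G lignin probably does not match, so subtracting it can discard true S signal while leaving a tidy difference spectrum. Her ranking is likely to be about right, but expect the ratios to be roughly half size and too closely spaced.

She should model S at 153 ppm, G at 148.5 and 146.5 ppm, and any overlapping signals, starting from 90% Gaussian pseudo-Voigt lines. After tuning these on one typical clone, with positions restricted to about 0.1 ppm of movement, she should lock every position, width and shape and fit all fourteen. S/G is the 153 ppm area divided by the sum of the two G areas. About seven restarts, spanning 90% to 10% Gaussian, will supply a mean and a measure of fitting sensitivity.

Fitting generally agrees better with HSQC and pyrolysis mass spectrometry, although experience differs among labs. Before submitting, she should examine residuals for the extreme clones and run HSQC on several.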